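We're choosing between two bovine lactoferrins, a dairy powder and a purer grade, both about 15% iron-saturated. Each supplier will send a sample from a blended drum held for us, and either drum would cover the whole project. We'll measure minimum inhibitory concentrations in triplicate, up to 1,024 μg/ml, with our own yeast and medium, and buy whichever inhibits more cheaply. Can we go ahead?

**Reply**

Similar specifications from different factories can hide very different activities. Intact lactoferrin can be about 16-fold weaker than fragment-rich powder with comparable iron-binding capacity, probably because of the fragments. That misleads people who predict potency from the certificate, attribute it to iron, or extend one lot's result to another.

You are doing none of these. You'll measure potency directly, in the very drums on offer. Fragments may well make one stronger, but that strength will come with the drum you buy, so its explanation can't change your choice. Run the samples side by side as planned, multiply each inhibitory concentration by the price per gram, and take the lower figure.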